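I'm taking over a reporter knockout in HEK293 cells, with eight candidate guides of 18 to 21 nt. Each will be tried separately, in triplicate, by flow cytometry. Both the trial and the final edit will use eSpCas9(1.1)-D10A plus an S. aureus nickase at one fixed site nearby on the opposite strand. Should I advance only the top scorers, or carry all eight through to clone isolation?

Eliminating guides one by one gives me pause, because a screen loses good candidates whenever it requires a response that success doesn't. Staining for c-fos can miss a Gs-coupled receptor that is driving a mouse to eat, though nobody knows why. With guides, a nuclease screen can reject good nickase partners, possibly because it requires RuvC cutting or leaves out a helpful companion.

But what extra demand does my trial make? Each guide meets the same nickase and the same partner that it would have in the final edit, and is scored on the knockout I want. There is none, so a low score means a poor pair for this job.

I'll rank the eight on those results, drop the clear losers, and isolate clones from the best.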